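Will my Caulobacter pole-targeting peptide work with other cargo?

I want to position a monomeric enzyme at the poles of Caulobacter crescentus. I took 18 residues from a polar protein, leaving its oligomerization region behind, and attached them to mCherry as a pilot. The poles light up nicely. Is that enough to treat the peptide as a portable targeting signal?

Most people would next check free mCherry and an inactive peptide mutant. Both can be diffuse even if your peptide works only in pairs. Apparently mCherry can self-associate enough to replace a lost oligomerization region, and your enzyme would offer no such help. Support for this is slim and comes from another species, so check directly.

Attach the peptide to monomeric superfolder GFP (V206R, confirmed by sequencing) and separately to the dimerizing variants V206A and N149Y. Change neither the linker nor the tagged end. Also image each unfused tag and the full-length parent carrying V206R. With intact fusions at matched levels, calculate cells with foci over fluorescent cells, using about 100 cells from each of three cultures.

Polar V206R means the peptide needs no added dimerizer. If only the dimerizing fusions are polar, with unfused tags diffuse, it is sufficient when dimerized. In that case, test whether a leucine zipper rescues V206R before trying one on your enzyme. Success with mCherry alone is unexplained tag dependence. Assay the final enzyme fusion's activity separately.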